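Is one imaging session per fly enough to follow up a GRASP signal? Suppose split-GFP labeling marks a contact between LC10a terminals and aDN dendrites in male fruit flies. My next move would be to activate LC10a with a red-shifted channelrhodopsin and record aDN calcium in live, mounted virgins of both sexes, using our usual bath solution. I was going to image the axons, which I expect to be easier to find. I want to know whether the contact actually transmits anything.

A calcium trace arises from the balance of excitation and inhibition reaching a cell, whereas GRASP fluorescence arises where two labeled membranes meet. The two can disagree, and for your pair they do. Male aDNs receive the LC10a contact, but inhibition keeps the evoked response below detection in an ordinary bath.

One session will do if it includes a drug treatment and you move your field to the dendrites. The response is clear only there, so keep any axonal data apart.

Prepare flies on 1 mM all-trans-retinal. With CsChrimson, a suitable stimulus is 630 nm light in 10 ms pulses at 40 Hz, delivered for 5 s, four times, with 20 s gaps. Take a baseline run at the contact site.

Now comes the part that makes the difference. Replace the bath with saline containing 150 µM picrotoxin and 50 µM CGP54626, allow 15 minutes, and stimulate again in that solution. This shuts down GABA-A receptors, glutamate-gated chloride channels and GABA-B receptors, and the male dendrites respond. Include a condition with picrotoxin doubled to 300 µM, where they respond more.

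Picrotoxin can also set off unprompted activity, even in cells with no contact. You therefore need a vehicle group and a drug-treated group raised without retinal. A real response tracks the light and appears in neither. Keep the sexes apart, as female aDNs have no LC10a contact and no evoked signal even under the drugs. Should males give nothing at 300 µM, confirm that your light drives a known target such as AL5a and leave the question undecided.

Of the two ways the signal could arrive, transmission across your GRASP contact is more plausible than a relay freed by the drugs, and a separate monosynaptic test would distinguish them. Bathing the brain won't locate the inhibition or single out its receptor.

Book sessions long enough for both runs, and describe a drug-dependent response as revealed by disinhibition.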